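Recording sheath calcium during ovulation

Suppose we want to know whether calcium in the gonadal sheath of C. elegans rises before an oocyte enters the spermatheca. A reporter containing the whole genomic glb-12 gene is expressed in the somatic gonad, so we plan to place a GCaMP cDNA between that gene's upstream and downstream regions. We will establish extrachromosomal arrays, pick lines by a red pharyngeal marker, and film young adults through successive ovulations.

This design needs one more ingredient. On arrays, the glb-12 flanks drive somatic gonad expression only in the presence of native introns, so the planned lines could have red pharynges and nothing to film. The introns work even when injected as separate pieces. My own suspicion is that they contain enhancers, brought close to the promoter as the array assembles.

Amplify three short products from genomic DNA, spanning intron 1, introns 2 and 3 together, and intron 4. Inject them with the sensor construct, supplied as a linear PCR product at 50 ng/µL. The working range for the fragments is 2–6 ng/µL, and 2 ng/µL each is a sensible start. Building the introns into the construct might serve equally well, but co-injection spares the recloning.

Prepare a second mix without fragments, matched for total DNA, and examine the sheath in about ten animals from each of three lines per mix. The pharyngeal marker cannot tell you whether the gonad expresses the sensor. For the ovulation recordings, choose intron-supplemented lines with GCaMP visible in the sheath itself.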